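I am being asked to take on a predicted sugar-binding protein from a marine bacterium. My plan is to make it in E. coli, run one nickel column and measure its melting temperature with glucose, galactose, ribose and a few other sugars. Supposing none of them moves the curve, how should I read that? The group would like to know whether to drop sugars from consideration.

I couldn't drop them yet. Tight binders of common metabolites can screen flat, then shift roughly 10 °C once exhaustively dialysed. That is known mainly from one nickel-purified arginine binder, so for my protein it is only a risk. Host ligand might stay bound, or leftover imidazole or nickel might interfere. I would expect excess sugar to stabilise even a loaded protein, but that argument doesn't exclude interference, and checking takes only days. I'll treat a flat plate as unresolved, run four dialysis steps with strong agitation, and retest the same sugars.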